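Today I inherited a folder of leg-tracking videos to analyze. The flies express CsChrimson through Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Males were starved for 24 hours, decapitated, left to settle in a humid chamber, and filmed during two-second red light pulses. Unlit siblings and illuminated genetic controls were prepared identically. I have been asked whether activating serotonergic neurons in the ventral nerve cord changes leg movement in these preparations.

This genotype makes me pause when it is used in intact, feeding flies. It can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, and the SEL cells appear from their position to be sugar-responsive. Longer sips in such animals have to be assigned to cord, SEL and PLP cells together.

These males, however, lost their heads before any light was delivered. Both clusters are in the head, so neither was there to be stimulated. I can read a light-dependent effect as arising in the cord, just as requested.

I will calculate each fly's change in leg movement from the period before the pulse to the period during it, averaging pulses so that each animal counts once. Then I will compare the test flies with both kinds of control, using matching time windows for the unlit siblings. If the values are roughly normal, I will report Cohen's d, the mean difference divided by the pooled standard deviation. Otherwise I will use Cliff's delta. Any effect beyond the controls goes into the summary as a result of activating nerve cord serotonergic neurons in headless flies.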